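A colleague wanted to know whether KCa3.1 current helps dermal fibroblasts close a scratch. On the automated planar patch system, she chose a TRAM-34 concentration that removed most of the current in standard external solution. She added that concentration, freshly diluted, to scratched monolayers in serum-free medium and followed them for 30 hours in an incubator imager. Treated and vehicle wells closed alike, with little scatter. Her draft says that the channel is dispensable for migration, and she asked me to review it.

The dose was chosen in external solution, but the cells migrated in culture medium, where nobody measured block. A blocker can lose much of its effect in medium within minutes, even without serum. Her fibroblasts may have kept most of their current throughout the movie, and close agreement between wells cannot exclude that. I suggested the following work.

1. Make a TRAM-34 series from the present dose to several tens of times higher, as solubility allows. Prepare each concentration in fresh external solution, in migration medium held at 37°C for 15 minutes, and in migration medium left on fibroblasts for 30 hours.
2. Run these solutions on the patch system, ideally with cells stably expressing KCa3.1. Include drug-free medium as a control. This is the measurement on which her conclusion depends.
3. Calculate percentage block as 100 × (1 − current with drug / current without drug). A shortfall at 15 minutes points to a rapid effect of the medium. A further decline by 30 hours suggests degradation or depletion.
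4. Repeat the imaging with a dose series that reaches a concentration still blocking strongly at 30 hours. See whether closure slows in step with block in medium.
5. Check specificity up to the top dose in a migrating line that lacks KCa3.1 but expresses related channels. Its closure should be unaffected. Also try a second blocker, account for cell numbers, and measure an unrelated cell function to detect general suppression.

The evidence for such losses is narrow and supplies no correction factor for TRAM-34. Her original dose may hold up in the incubated samples, in which case she can keep it. Unchanged closure under verified strong block would count against a role for the current. Until then, the draft should call the result inconclusive.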